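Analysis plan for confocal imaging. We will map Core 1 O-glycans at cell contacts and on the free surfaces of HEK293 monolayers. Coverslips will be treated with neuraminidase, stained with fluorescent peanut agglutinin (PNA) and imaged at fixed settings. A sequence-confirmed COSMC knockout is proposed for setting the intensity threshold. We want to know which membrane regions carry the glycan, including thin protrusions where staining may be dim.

Set the threshold with a verified HEK293 C1GALT1 knockout, which lacks the Core 1 synthase itself. HEK293 cells missing only the chaperone COSMC still stain weakly with PNA, and that staining depends on COSMC2, a homolog once taken for a pseudogene. The signal probably comes from a little authentic Core 1. A threshold drawn above it could erase the dim structures we intend to map, however convincing the clone's sequence is.

Wild type, the COSMC knockout and the C1GALT1 knockout will be processed together, with identical neuraminidase treatment, lectin concentration, laser power and gain. Regions will be outlined using a separate membrane marker. For each type of region, we will subtract the corresponding mean intensity in C1GALT1 knockout cells and use their spread to set the detection limit.

The COSMC clone will appear in figures as "Core 1 strongly reduced," and regions below the limit as "undetectable by PNA." Measurements will be expressed as lectin intensity, without conversion to glycan amounts. Every positive call will be made against the C1GALT1 knockout.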